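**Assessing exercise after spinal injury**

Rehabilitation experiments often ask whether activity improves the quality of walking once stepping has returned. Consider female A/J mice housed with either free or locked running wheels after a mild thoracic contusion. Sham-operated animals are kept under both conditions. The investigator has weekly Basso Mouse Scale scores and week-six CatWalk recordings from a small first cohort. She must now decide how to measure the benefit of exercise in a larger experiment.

An outcome can show rehabilitation only if it first shows the injury. Standard coordination measures may fail this requirement in A/J mice, whose normal gait includes atypical print positions and a regularity index near 50%. Sham, injured and successfully trained animals can all look equally clumsy.

The preferred candidate is girdle support, calculated as 100 times the time on only the forepaw pair or only the hindpaw pair, divided by total time analyzed. The corresponding percentage for all four paws is secondary. Both can reveal redistributed weight within an irregular gait.

This preference rests on sparse evidence from males at eight weeks, so females at six weeks need their own check. In the first cohort, average at least three uninterrupted crossings per animal and compare injured with sham mice from locked-wheel cages. Set aside measures that show no separation despite a persisting Basso deficit.

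For the main experiment, about 16 × (SD/expected benefit)² mice per group gives 80% power at two-sided α = 0.05. Define benefit as movement toward the matching sham value. Include a speed-adjusted analysis, because exercise may change pace, and pace itself changes support.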